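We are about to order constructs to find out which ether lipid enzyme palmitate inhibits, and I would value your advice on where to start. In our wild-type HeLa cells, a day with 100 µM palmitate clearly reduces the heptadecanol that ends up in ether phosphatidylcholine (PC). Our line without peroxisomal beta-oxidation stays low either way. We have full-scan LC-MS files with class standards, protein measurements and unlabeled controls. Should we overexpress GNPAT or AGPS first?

Hold the order, because falling ether PC does not establish enzyme inhibition. Palmitate can produce your pattern while barely lowering wild-type ether phosphatidylethanolamine (PE) and almost fully restoring it in the mutant.

Extract PE(O-39:7) from your files, correct for its class standard and protein, and subtract the corresponding unlabeled control. Compare all four groups, treating PC(O-37:4) as a separate, secondary result. If wild-type PE largely holds and mutant PE rises, you have rescue and little reason to pursue a shared enzyme. Rising palmitoyl diacyl PC would suggest displacement of other PC species, although that explanation remains unproven.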